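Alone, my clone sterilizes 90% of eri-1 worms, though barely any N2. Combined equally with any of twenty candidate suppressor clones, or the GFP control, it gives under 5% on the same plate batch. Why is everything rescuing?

Since GFP rescues too, the mixing itself is almost certainly weakening your RNAi, and the candidates haven't had a fair test yet. A clone that works in eri-1 but barely in N2 is probably near its threshold, where a small loss of knockdown can erase even a 90% phenotype.

There are three causes worth considering, likeliest first:

- Halving the dose may be enough, since a weak clone can lose nearly all its effect when just a third of the culture is replaced. If so, raise the sterilizing clone's share of the mix.
- The second dsRNA may compete for uptake and silencing machinery, which is a familiar problem in double feeding. Using less helps, but also weakens the candidate knockdown.
- Your clone may be getting outgrown, particularly if you mix before culturing. Grow each separately, match the densities, and combine just before seeding.

To separate dilution from competition, run your clone alone and at 90%, 80%, 67% and 50% of the mix, making up the remainder with either empty vector or GFP bacteria. Use three plates per condition, with about 30 synchronized eri-1 L1s each. If both series fall together, dose is the main problem. If sterility falls sooner with GFP, competition is contributing. Include vector alone and stay at 20°C, since eri-1 is itself sterile at 25°C.

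Give the RNAi its best chance with freshly streaked bacteria and fresh plates containing 1 mM IPTG and 25 µg/ml carbenicillin. You can also start feeding in L4 mothers and score their progeny, provided those survive to adulthood.

If a GFP mixture reliably gives 70 to 80% sterility, retest the candidates at that ratio. Check that the minority clone can still work by substituting one with a visible phenotype, such as dpy-13.

If no ratio supports both knockdowns, put both fragments in one vector, with a target plus GFP construct as the control. Cleaner still, feed your clone undiluted to candidate mutants in the eri-1 background. Test any surviving suppressor against an unrelated RNAi clone, because anything that impairs RNAi will also look like a rescue.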